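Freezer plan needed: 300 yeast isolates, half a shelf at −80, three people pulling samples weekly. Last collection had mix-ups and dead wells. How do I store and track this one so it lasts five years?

Keep a master set in individual tubes and a separate working set, so weekly use never touches your archive.

1. Streak each isolate to a single colony, grow it for one to two days in YPD (or selective medium for plasmids), and mix equally with sterile 40% glycerol.
2. Freeze three 1 mL aliquots in screw-cap cryovials as master, working and backup. Avoid plates, which invite thawing and cross-contamination.
3. Store master and working sets in four 81-place boxes each, which should fit your space. Put the backup in another alarmed freezer.
4. Give each isolate a permanent ID, printed on a cryogenic label with a barcode and repeated on the cap. Work in batches of about 20, with a second person checking IDs.
5. Keep one shared sheet with version history, recording ID, source, box, position, freeze date and each withdrawal.
6. Pull tubes onto dry ice, open one at a time, and scrape with a sterile stick without thawing. Keep popular isolates on plates at 4 °C for up to a month.
7. Confirm every isolate regrows before discarding its source. Each year, audit positions and revive 10%, checking identity where you can.

Put one person in charge of the masters, which are opened only to replace a failing working tube.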